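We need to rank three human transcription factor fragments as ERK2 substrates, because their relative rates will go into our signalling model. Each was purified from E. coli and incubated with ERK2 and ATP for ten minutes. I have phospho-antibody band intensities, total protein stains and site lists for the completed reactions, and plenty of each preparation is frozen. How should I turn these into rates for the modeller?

The usual approach is to divide each band's intensity by protein amount and reaction time, but that assumes each fragment began with no phosphate. Kinases in E. coli can phosphorylate eukaryotic proteins during expression. Your brightest fragment might simply have started brightest, and the model would inherit a false ranking. Too little is known to say how likely that is, so I would proceed this way.

1. Establish each starting point. Thaw the exact preparations you assayed, blot them untreated, and obtain spectra searched for modified serine, threonine and tyrosine. Check every band, including faster ones. Any preparation without signal needs only the standard controls.

2. Keep one batch per fragment. A baseline cannot be borrowed from another purification. Nor can you declare it zero after phosphatase treatment, which may be incomplete. If you do treat, measure the remainder and inhibit or remove the enzyme.

3. Collect short time courses at matched substrate concentrations, preferably with gamma-labelled radioactive ATP. This is the biggest improvement, because only phosphate transferred in your tube is counted. Include no-substrate, no-ERK2 and inactive-ERK2 reactions.

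4. Subtract no-ERK2 counts from each substrate band, and divide by the ATP's specific radioactivity to obtain moles added. The early linear slope, divided by the amount of ERK2, is the rate to compare.

5. If you must stay with blots, use unsaturated images and compute (phospho-signal/substrate) in the full reaction minus (phospho-signal/substrate) without ERK2. Require a reproducible rise that depends on ATP and active kinase. Antibodies recognise different sites unequally, so this establishes phosphorylation but cannot by itself rank different fragments.

6. Rebuild the site lists from paired treated and untreated samples. Put a site into the model as an ERK2 target only if it appears or strengthens and its mutation lowers new incorporation. Tell the modeller which regions had no coverage.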